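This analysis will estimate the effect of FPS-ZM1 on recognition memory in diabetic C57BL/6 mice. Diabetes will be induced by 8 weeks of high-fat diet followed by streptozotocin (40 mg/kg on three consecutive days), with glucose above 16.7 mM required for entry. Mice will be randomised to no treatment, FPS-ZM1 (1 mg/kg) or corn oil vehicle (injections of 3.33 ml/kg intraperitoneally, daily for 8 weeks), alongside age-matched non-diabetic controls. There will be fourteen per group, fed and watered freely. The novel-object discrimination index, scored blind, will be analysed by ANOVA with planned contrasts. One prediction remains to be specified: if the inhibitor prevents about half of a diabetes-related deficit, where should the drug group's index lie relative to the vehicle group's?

Corn oil is a nutrient as well as a solvent, so its contribution needs estimating. A 30 g mouse receives about 0.1 ml daily, or roughly 0.8 kcal, against an intake of roughly 12 to 15 kcal. Even with complete absorption, that is about 5 to 7% of daily energy, and freely fed mice can partly compensate. This is small beside high-fat feeding and streptozotocin. Both the drug and vehicle groups also receive it, so the calories are unlikely to create a difference between them.

The oil can also persist in the peritoneum and provoke inflammation, particularly with a cumulative volume of roughly 5 to 6 ml, while daily restraint adds stress. Either could reduce exploration or recognition. These exposures are again matched, although a RAGE inhibitor might relieve some oil-induced inflammation along with the diabetic injury. For that to distort the interpretation, the injections would have to cause a memory deficit that is substantial relative to that of diabetes. Some local inflammation is likely, but a cognitive effect that large is less so, and the planned untreated diabetic group provides the comparison needed to assess it. The discrimination index also adjusts for moderate differences in total exploration.

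The drug group's index should therefore lie above the vehicle group's, about halfway towards the non-diabetic controls, with the vehicle and untreated diabetic groups expected to be similar. As an illustration, if healthy mice score 0.40 and both diabetic control groups score 0.10, the FPS-ZM1 group should score about 0.25. Drug versus vehicle is the appropriate primary contrast, and its predicted size is half the gap between non-diabetic and untreated diabetic mice.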